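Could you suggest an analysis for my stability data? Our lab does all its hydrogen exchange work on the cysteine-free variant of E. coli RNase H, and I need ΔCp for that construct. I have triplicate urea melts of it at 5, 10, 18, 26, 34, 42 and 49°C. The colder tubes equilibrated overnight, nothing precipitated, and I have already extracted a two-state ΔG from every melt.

Use all seven temperatures in a standard fit. Cold melts cause trouble in wild-type RNase H, whose apparent ΔG holds level below 15°C and makes ΔCp come out too small. That behavior depends on one of its cysteines. Your protein has none, and it is also the protein you want the answer for, so you have no reason to trim the range.

1. Convert to kelvin and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Let ΔCp, the temperature of highest stability Ts, and the corresponding enthalpy ΔHs all vary.

2. Plot the residuals against temperature, as you would for any fit, and compare them with the scatter among your triplicates.

3. Draw three melts with replacement at each temperature, refit, and repeat many times to obtain a confidence interval.

4. Report the value with the buffer and temperature range, labeled as belonging to the cysteine-free construct.

Your 5 and 10°C melts are especially valuable. They define the cold side of the curve, and discarding them would cost considerable precision.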